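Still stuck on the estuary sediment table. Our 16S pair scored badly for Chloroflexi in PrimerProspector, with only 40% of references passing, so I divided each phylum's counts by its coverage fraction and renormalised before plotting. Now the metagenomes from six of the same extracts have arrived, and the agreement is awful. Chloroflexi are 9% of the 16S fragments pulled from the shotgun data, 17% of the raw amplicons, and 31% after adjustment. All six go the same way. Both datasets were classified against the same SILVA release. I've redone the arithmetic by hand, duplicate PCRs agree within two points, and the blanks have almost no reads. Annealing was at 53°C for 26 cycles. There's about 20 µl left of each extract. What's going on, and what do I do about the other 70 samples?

The adjustment is the main problem, so drop it and return to the raw counts for all samples. The 40% describes how many database references pass a scoring threshold, which doesn't reliably give even the direction of bias. A group gains read share whenever it amplifies better than the community average. Your estuary's lineages may match perfectly, and mismatched ones can still amplify at 53°C. You boosted a group that was already higher than in the shotgun data.

That leaves 17% against 9%, which I'd investigate in this order:

1. Primer or PCR bias is likeliest, since missing other groups inflates Chloroflexi, and duplicates would share that bias. Compare the other phyla between methods for both excesses and deficits, and check shotgun reads spanning the primer sites. Mismatches in the depleted groups, especially near the 3′ end, would be a reason to try other primers. Also compare PrimerProspector's weighted scores with plain mismatch counts, which may track your reads better, though neither gives a correction factor.

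2. The denominators may differ. Short shotgun fragments often go unclassified and can include archaeal and eukaryotic rRNA. Restrict both tables to bacteria assigned to a phylum, exclude organelles and use the same classifier. If the gap closes, it was largely bookkeeping. This takes minutes, so do it before any bench work.

3. The shotgun estimate may be imprecise if it rests on only a few hundred fragments. Add binomial intervals, although noise is unlikely to push all six the same way.

Copy number won't explain the gap, because both methods count 16S genes.

For the other 70, report unadjusted amplicon proportions and show the six paired results as a measure of method disagreement. If both methods rank the six similarly, that supports comparing trends across samples. I wouldn't derive a new correction factor from so few.

If your conclusions depend on the actual percentage, measure Chloroflexi as a share of total bacterial 16S by qPCR on the same extracts. It has its own primer biases, so check it against the six metagenomes first. If you need the whole profile, test another pair such as 515F-Y/926R on those six, using 1 to 2 µl each. Rerun the rest only if agreement improves across phyla. Otherwise, save the extract for shotgun sequencing of the key samples.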